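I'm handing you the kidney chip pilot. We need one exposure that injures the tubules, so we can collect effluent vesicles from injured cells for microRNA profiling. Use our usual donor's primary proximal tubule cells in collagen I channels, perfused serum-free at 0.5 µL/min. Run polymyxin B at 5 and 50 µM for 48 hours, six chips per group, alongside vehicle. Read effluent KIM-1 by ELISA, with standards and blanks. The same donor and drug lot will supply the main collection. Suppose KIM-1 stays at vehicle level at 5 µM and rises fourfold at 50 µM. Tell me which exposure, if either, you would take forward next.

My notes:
All I need from this pilot is one exposure that reliably injures the tubules. Polymyxin B accumulates in proximal tubule cells and damages them, so a fourfold KIM-1 rise at 50 µM would fit its behavior. Before spending the main collection on that, could the number mislead me?

KIM-1 reaches the effluent by ectodomain shedding, so release can increase without cells dying. But I don't need death. Stressed cells responding to a known nephrotoxin are the population I'm after. Primary cultures also make some KIM-1 at baseline, particularly under stress, but the vehicle chips share the donor, collagen and serum-free perfusion, so culture conditions alone wouldn't explain the difference.

An assay artifact deserves a moment, since polymyxin is cationic and sticky, and ordinary blanks may not contain it. Still, 50 µM is only about 60 micrograms per milliliter before dilution into blocked wells, and I have no specific reason to expect it to bridge a sandwich ELISA. Evaporation or slow flow could concentrate the effluent, but at about 720 microliters per chip per day, a fourfold effect would mean conspicuously missing volume across a group of six.

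Could the high dose be too destructive, leaving me mostly debris? KIM-1 doesn't count survivors, and injured tubules will release some apoptotic material along with smaller vesicles. That affects how I describe the preparation, but the brief is vesicles from injured cells, with no claim about a particular release pathway or strictly sublethal damage. Nothing here points to wholesale loss of the lining. Conversely, the flat result at 5 µM might hide subtle injury, or reflect drug lost to tubing, yet neither possibility gives me evidence for choosing it. An intermediate dose would refine a threshold nobody needs.

On those results, I'm taking 50 µM for 48 hours forward at the same flow, with matched vehicle chips. With the donor and drug lot unchanged, I think it very likely that the injury will reproduce, and I see no need for another pilot.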